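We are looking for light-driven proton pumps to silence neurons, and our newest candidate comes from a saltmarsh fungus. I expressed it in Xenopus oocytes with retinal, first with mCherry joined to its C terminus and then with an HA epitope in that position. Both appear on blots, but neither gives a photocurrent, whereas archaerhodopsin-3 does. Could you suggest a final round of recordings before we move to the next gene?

Your two negatives may share a cause, because even a short C-terminal epitope can abolish pumping. Spend the last round on new constructs.

1. Restore the native C terminus, with no tag at all.
2. Make a version that also addresses weak surface delivery, which can hide an untagged pump. Remove any predicted N-terminal targeting peptide. In front, put residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, then the first ten of Coccomyxa rhodopsin. Behind, put the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal. The trafficking signal must separate rhodopsin from tag.
3. Inject sibling oocytes with roughly 30 ng of cRNA for each old or new construct, or archaerhodopsin-3. Allow two to three days at 16°C with 1 µM all-trans-retinal, then measure light responses between −120 and +30 mV.

A response from either new version keeps the gene in play. If neither responds, assay untagged protein another way before calling it inactive. The design derives from essentially one diatom pump, so its benefit for your fungus needs this test.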